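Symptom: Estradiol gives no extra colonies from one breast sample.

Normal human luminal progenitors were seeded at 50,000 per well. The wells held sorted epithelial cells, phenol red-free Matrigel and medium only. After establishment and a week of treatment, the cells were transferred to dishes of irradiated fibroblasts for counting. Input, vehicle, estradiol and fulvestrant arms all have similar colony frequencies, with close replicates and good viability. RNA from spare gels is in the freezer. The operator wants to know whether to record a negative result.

Matching vehicle and estradiol counts arise either when the hormone has little effect or when something else has already raised the baseline. The latter can happen when irradiated fibroblasts share the treatment gel. They nearly double progenitor frequency by themselves, concealing most of what might have been a twofold response. Dense cultures of progenitors alone avoid this and can persist for two weeks.

These gels already held only epithelial cells, and vehicle stayed at input. The fibroblasts in the counting dishes came after treatment and served all arms equally. Feeder masking is therefore absent, and the normal analysis applies.

1. Work out colonies per epithelial cell plated for each arm. Report the ratio of estradiol to vehicle with its uncertainty.
2. Multiply final frequency by cells recovered, and divide by the product of input frequency and cells seeded. This gives absolute expansion, which may change even when frequency does not.
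3. Record the fulvestrant and viability results. With no fall below vehicle, there is no sign that residual estrogen was sustaining the baseline.
4. Run the routine signaling check. Use RNA from gels given 48 hours in phenol red-free medium with 5% charcoal-stripped serum and then 24 hours of estradiol or vehicle. Read PGR, GREB1, H19 and ESR1 as a set, adding day-seven samples if you saved them.
5. Interpret the whole set. Estradiol induces PGR in most normal breast cultures, but the responding genes differ among labs, so a lack of change in PGR and TFF1 is not enough to exclude the sample. If nothing responds, note that signaling was unconfirmed.
6. Record that estradiol produced no detectable increase in frequency in this sample under these conditions.

The culture needs no redesign. Evidence for estradiol-driven expansion is slim and laboratories do not all agree, so test further donors before generalizing.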